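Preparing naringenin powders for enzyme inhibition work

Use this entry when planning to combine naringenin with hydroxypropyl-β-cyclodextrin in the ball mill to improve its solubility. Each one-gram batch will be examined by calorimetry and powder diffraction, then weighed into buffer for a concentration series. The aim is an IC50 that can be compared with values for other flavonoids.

1. Weigh the ingredients and the collected powder, so that you can account for the drug later.
2. Shortly before use, fully dissolve several portions and assay naringenin by HPLC. Lipoic acid milled with this cyclodextrin can end up around a third short while looking properly complexed by solid-state methods. Whether naringenin does likewise is an open question, but any shortfall would inflate your IC50.
3. Assay a small unmilled mixture, dissolved whole. Repair the assay if this control is not close to 100%.
4. If all milled portions are close to 100%, continue milling and use nominal loading. Never apply the lipoic acid figure as a correction.
5. Otherwise, rinse the jar and balls thoroughly with methanol, assay the rinse, and add its drug to that in all the powder. A total matching the input shows that the drug is intact, so homogenize and dose by measured content.
6. If much is unaccounted for, degradation is probable. Try spray-drying, which works for lipoic acid, and assay the new powder before use.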